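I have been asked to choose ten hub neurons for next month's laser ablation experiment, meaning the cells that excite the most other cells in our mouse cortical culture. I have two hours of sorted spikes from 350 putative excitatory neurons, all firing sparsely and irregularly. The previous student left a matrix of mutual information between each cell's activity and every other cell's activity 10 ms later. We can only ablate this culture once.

Most people would threshold that matrix and count each cell's outgoing edges. But mutual information also rewards a spike that predicts silence. Even among excitatory cells, many top pairs can be anticorrelated and mostly unconnected, so I could ablate a hub that drives almost nothing.

I need signs before counts. For each pair, I'll binarize the trains, tabulate source state against next-bin target state, and multiply the score by the sign of n11·n00 − n10·n01, where 1 means firing. I'll note the tail's negative fraction and keep only positive pairs. If that fraction is large, this could yield several times more connections at equal precision, probably more than correcting for background coordination would add.

The wrong lag can make real synapses look negative, though. If our timing is precise and delays vary, I'll first scan lags in roughly 1 ms bins and take each sign at the cross-correlation peak. That combination is untested, and signing itself rests on simulations, so I'll set my threshold on a simulated culture with known wiring. Then I can rank candidate hubs.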